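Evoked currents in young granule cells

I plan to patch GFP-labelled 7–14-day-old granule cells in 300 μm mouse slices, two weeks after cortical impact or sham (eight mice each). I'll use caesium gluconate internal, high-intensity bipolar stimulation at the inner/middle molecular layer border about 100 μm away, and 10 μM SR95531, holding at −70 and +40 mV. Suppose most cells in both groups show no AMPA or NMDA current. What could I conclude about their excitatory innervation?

Let's imagine that we report sparse innervation and turn out to be wrong. The seals were good, the cells were green and the shams behaved as expected. Working backwards, the step those checks cannot see is whether our stimulus fired the axons contacting each cell.

So we draw the cell and the electrode. At 7–14 days, its dendrite is short, usually reaching no farther than the inner or middle molecular layer. Its earliest glutamatergic inputs are expected largely from mossy cells in the inner layer, followed by perforant path fibres. Our electrode sits between those pathways, only 100 μm away, delivering a strong stimulus. Even axons severed from their cell bodies can still be fired. We could miss an occasional hilar or distal input, but explaining most failures would require repeatedly missing the fibres where the dendrites lie. That is unlikely, and a response in a neighbouring mature cell would readily confirm effective stimulation.

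Could we instead be overlooking silent synapses? These have NMDA receptors but few AMPA receptors, and would be invisible at −70 mV. However, our +40 mV recording relieves the magnesium block, and these small, caesium-filled cells should clamp well. SR95531 removes the depolarising GABA that can help activate young synapses, but we supply that depolarisation ourselves. Meanwhile, sparse input is just what we expect at this age, when GABAergic innervation precedes most glutamatergic innervation.

We can therefore conclude that most of these cells have little or no functional glutamatergic input from the stimulated inner and middle molecular layers, including NMDA-only input. Immaturity is the likeliest explanation, and there is no sign that injury causes widespread early innervation. We should report the responding fraction in each group, recognising that so few responses cannot exclude a subtle injury effect or tell us how the cells will eventually connect.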